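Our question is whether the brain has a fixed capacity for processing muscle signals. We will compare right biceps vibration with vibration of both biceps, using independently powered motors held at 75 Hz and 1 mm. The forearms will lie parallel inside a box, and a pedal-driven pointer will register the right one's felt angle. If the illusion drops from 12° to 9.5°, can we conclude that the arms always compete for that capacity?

One might suspect that the second motor drains the first, but yours have separate supplies and controlled outputs.

The difficulty is that you would infer a universal limit from a single geometry, in which the two sensors are lined up. Alignment makes the difference between sensors informative, and any system using that difference responds less when both are pushed the same way. Nothing has to be overloaded.

Your sensors are the spindles of the two biceps, and the brain probably makes some use of their difference when the forearms are parallel. The drop would show that the left arm affects pointer judgements of the right. Calling it a fixed capacity would miss its dependence on posture: the reduction is about 2–3° with parallel forearms, but only around 0.5° with the other forearm turned out. These sizes rest on limited evidence.

Repeat both vibration conditions with the left forearm rotated 90° outward at unchanged elevation, randomising at least three trials per condition. Calculate each person's one-arm minus two-arm illusion in each posture, and test the posture-by-vibration interaction, with a sample sized for a 2° effect. Also ask for judgements of the vibrated left arm in both positions. If its own illusion stays near 10° while its influence on the right fades, its signal is still arriving, and you should drop the claim that the arms always compete.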